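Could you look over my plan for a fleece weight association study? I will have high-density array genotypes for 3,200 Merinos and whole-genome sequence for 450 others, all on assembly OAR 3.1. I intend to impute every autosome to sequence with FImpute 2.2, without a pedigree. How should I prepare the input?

Ordinarily you would submit everything passing quality filters, but here that can abort chromosome 10. Removing 70–74 Mb lets it run.

Completed chromosomes also contain badly imputed stretches, perhaps from too few array markers, perhaps from misaligned duplications or assembly errors. Locate them by withholding each fifth of your sequenced sheep in turn, masking them to array density and imputing them. Average the correlations between true and imputed genotypes at non-array variants in 1-Mb windows.

Keep but flag windows below roughly 0.7, and report the deleted segment as unimputed.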